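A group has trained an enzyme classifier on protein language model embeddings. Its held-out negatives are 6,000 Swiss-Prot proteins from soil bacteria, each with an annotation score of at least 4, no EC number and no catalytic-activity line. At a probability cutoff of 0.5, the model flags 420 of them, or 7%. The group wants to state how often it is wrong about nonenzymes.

Sort all 6,000 by their remaining annotations, without seeing predictions. After screening for inhibitors, pseudoenzymes and noncatalytic subunits, assign enzyme (explicit catalytic annotation), likely enzyme (name or family evidence), nonenzyme (recognized noncatalytic role, no catalytic evidence) or uncertain.

The need follows from the selection. The filter checked two fields, so enzymes described elsewhere passed through. Suppose they form a fraction c of N negatives, and the model flags a fraction s of them. They contribute Ncs calls. True nonenzymes, flagged at rate f, contribute N(1 − c)f. Adding and dividing by N gives

apparent rate = (1 − c)f + cs.

Thus 7% could mean f = 7% with no hidden enzymes, or about 2% if c = 0.1 and s = 0.5. The total cannot distinguish these. Nor can test recall supply s, because training on similar mislabels may suppress detection.

Grading approximately separates the terms. Tabulate each grade's size, mean probability and fraction flagged. Beside the 7%, report the nonenzyme rate with and without uncertain proteins, since clear nonenzymes may be easier cases.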